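It is easy to look at a peptide's X-ray scattering curve, find no peak at 4.8 Å, and announce that its β-sheets have gone. Some fibrils lack that peak while infrared spectroscopy shows their sheets plainly. Oblique packing possibly suppresses the reflection.

An empty database search invites the same mistake. Screens of *Yersinia enterocolitica* genomes can overlook the gene *ail* in true carriers, probably because the reference version is too dissimilar, while genome annotation finds it. The mechanisms are unrelated, but both tests respond to a narrower range of things than their users suppose.

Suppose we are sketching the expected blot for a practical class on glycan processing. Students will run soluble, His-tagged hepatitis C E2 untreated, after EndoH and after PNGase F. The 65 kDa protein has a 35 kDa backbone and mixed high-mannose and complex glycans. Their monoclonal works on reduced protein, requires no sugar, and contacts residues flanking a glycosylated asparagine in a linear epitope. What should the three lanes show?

One probe is being asked to follow several versions of a molecule that differ just where it binds. Any version outside its range will appear absent. The antibody signal is our 4.8 Å peak, and the counterpart of the mismatched gene is PNGase F-treated E2, whose glycosylated asparagines have become aspartates. Students promised a strong, sharp band might decide that they had lost their sample.

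Analogy cannot tell us which digest an antibody tolerates. The limited evidence, from one E2 antibody, is that PNGase F can abolish binding across a glycosylation site while EndoH spares it. The added charge may be responsible, even between the critical contacts.

Draw an untreated band at 65 kDa and an EndoH smear extending down towards backbone size. Draw the PNGase F lane faint or blank, with a dashed outline at 35 kDa labelled "present but possibly undetected". Have the class probe a duplicate blot for the His tag, which should fill that outline.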